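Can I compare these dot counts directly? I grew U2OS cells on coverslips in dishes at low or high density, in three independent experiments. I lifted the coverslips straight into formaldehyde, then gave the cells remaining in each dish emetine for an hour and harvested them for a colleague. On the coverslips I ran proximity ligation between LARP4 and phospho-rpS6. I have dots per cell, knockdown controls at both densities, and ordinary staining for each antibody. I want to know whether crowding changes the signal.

Best answer: Yes, the usual comparison is right for these samples.

Emetine in a protocol like this deserves a second look. When living cells receive emetine or a long, strong dose of cycloheximide, such as 200 µg/ml for an hour, a regulatory protein can lose its proximity to ribosomes even though the ribosomes are held on mRNA. That loss can come with eIF2α phosphorylation, a marker of initiation arrest. Your coverslips, however, were in fixative before the drug went into the dish. The cells you imaged never met it, so it cannot have changed their counts. Fixation alone can capture the association.

Go ahead as follows.

1. Apply the same cell segmentation and dot threshold to every image within an experiment, ideally with the labels hidden. Check that touching cells in the crowded cultures are separated correctly.
2. Calculate mean dots per cell for each density in each experiment.
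3. Subtract the mean of the matching knockdown control to remove background.
4. For each experiment, calculate (high density − its background)/(low density − its background). A value near one means that crowding made little difference.
5. Show all three ratios, and estimate a confidence interval from their logarithms. The independent experiment is your replicate, because cells on one coverslip share their handling.
6. Compare the ordinary LARP4 and phospho-rpS6 staining between densities, along with cell area.

Give that last step the most attention when you interpret the result. Crowding can change rpS6 phosphorylation, and having less of either epitope can produce fewer dots without any change in association. If staining and cell size are steady, a difference in dots supports a change in proximity. If they shift, report them beside the counts and word the conclusion accordingly. You have no reason to repeat the experiment with a different inhibitor.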